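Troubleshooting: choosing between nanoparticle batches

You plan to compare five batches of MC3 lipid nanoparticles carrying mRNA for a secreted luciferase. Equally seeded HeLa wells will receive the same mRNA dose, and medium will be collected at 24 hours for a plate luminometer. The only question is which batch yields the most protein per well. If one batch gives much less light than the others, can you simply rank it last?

Yes, provided the difference holds across replicate wells and the readings lie within the assay's linear range.

Lipid nanoparticle results do need extra care when flow cytometry is used to express delivery as a fraction of live cells. Within hours of MC3 treatment, harvested HeLa cells include a damaged, low-forward-scatter population that contains particles but shows almost no reporter. A broad gate with eFluor 450 accepts about half of these as live, and they are easily mistaken for healthy cells with failed endosomal escape. That measurement calls for propidium iodide with Annexin V and back-gating onto scatter.

Here you are sampling medium, and no cell is ever classed as live or dead. Total output per well is the very quantity you want. If a batch harms cells and the well makes less protein as a result, that loss properly counts against it.

Subtract the background from untreated wells, dilute and reread any saturated samples, and average the replicates. Rank the batches by luminescence per well and take the highest.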